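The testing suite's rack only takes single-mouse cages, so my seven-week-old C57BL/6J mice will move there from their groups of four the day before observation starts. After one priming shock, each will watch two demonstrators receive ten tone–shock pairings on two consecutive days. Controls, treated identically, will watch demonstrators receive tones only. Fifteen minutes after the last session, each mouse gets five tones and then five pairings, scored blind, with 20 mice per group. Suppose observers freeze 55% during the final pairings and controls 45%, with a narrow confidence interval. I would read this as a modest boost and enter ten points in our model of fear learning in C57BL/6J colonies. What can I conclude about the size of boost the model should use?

Let's see what has to hold for those ten points to go into the model. The difference has to be real, it has to come from watching shocks, and it has to be about the same size in the mice the model describes.

Blind scoring and a narrow interval make me comfortable with the first, provided the interval allows for any shared cages or demonstrators. The priming shock and handling are matched, so neither creates the gap alone. Both groups also hear the tones, although unreinforced tones can slow later conditioning, so this is a boost relative to tone-exposed controls. And with testing fifteen minutes later, it may include lingering arousal. Those points affect how we label the number, but it's still an effect of watching shocks.

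Now, are these the mice in the model? They're C57BL/6J, but the strain name only tells us their genetics. Colony mice generally live in groups. Yours will be adolescents who lost their cagemates a day before observation and have been alone for about two days by testing.

It's tempting to say that cancels, since the controls are isolated too. But subtraction only removes something that shifts both groups equally, and your treatment is itself social. Isolation can change how much a mouse attends to another mouse and how it responds to distress. It also removes the cagemates who might buffer fear between sessions. Those changes would act mainly on the group that has distress to watch.

Could we at least call ten points a minimum? I don't think so. Brief isolation might sharpen social attention and enlarge the boost, or stress might blunt social learning and shrink it. Every mouse here is isolated, so even a very narrow interval can't tell us which happens, or whether housing matters at all.

So you could conclude that the boost is about ten points in recently isolated seven-week-olds under this protocol, while its size in group-housed colonies remains unmeasured. I wouldn't enter ten as the colony value. I'd run observers and controls under both housing conditions, keeping the grouped mice in their usual room and matching transport as closely as possible, and give the model the difference from the group-housed animals.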